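Dear colleague,

A slow response and an absent one look alike until you have waited long enough, and a faster system can't tell you how long that is.

Electrophysiologists meet this with the channel blocker ZD7288. In thick, cool slices of spinal cord it can need well over an hour, probably in part because it seeps in slowly. Give it the few minutes that suit thin, warm slices, and susceptible neurons seem immune.

Pharmacologists meet it when inhibiting the enzyme MTAP. One cancer line responds by day six, while others seem untouched until nearer day twelve, possibly because they compensate at first. In both fields, a borrowed timetable supplies the negative result.

Now to your plan.

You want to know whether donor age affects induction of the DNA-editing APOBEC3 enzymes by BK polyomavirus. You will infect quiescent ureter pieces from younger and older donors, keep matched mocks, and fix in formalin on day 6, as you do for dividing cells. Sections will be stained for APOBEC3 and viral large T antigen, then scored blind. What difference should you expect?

Your date comes from a quicker system, so anything that develops later will be recorded as missing. The dividing cells are your thin slice, and the ureter is your thick one. I expect little APOBEC3 in either group, tempting you to conclude that age is irrelevant. The resemblance is only one of timing, since this delay probably reflects late interferon signalling.

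How long to wait has to be learned from the tissue itself. In intact urothelium, APOBEC3 becomes detectable when infected cells are breaking down and being pushed out of the surface. Even at day 14, large T antigen and the capsid protein VP1 can be widespread with almost no APOBEC3. Fix both groups and their mocks at about day 21, and confirm extrusion in each donor before comparing ages. Then score the virus-negative neighbours of departing cells separately, because they hold most of the signal.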